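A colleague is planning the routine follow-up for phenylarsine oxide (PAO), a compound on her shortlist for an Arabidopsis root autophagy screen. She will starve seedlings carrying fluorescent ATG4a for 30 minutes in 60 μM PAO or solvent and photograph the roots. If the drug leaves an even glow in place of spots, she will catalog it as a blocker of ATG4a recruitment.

Equating an even glow with failed recruitment is customary, but it overlooks protein that still sediments. In starved roots given PAO, tagged ATG4a appears cytosolic while part of it stays in the crude membrane pellet. She should fractionate a parallel batch, compare ATG4a in lysate, supernatant and pellet against membrane and soluble markers, and run a separate ATG8 lipidation blot. With fewer spots but a persisting pellet band, her catalog entry should list both findings and the lipidation result, and read "blocked step undetermined."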